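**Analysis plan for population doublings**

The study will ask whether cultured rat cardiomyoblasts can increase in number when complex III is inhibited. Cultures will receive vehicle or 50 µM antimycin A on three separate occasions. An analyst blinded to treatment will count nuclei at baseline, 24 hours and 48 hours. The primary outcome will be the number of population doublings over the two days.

The treatment effect will be estimated separately for each antimycin A lot. At this dose, some lots arrest rat H9c2 cardiomyoblasts and others leave growth largely intact, so agreement across occasions using one vial would not implicate complex III.

Every occasion will include three lots from different suppliers, tested simultaneously in one serum batch, with four wells per condition. Doublings will be calculated as log2(final count/baseline count) and compared with concurrent vehicle wells. We will neither pool lots nor exclude a dissenting one, and will report all three estimates before drawing any mechanistic conclusion.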